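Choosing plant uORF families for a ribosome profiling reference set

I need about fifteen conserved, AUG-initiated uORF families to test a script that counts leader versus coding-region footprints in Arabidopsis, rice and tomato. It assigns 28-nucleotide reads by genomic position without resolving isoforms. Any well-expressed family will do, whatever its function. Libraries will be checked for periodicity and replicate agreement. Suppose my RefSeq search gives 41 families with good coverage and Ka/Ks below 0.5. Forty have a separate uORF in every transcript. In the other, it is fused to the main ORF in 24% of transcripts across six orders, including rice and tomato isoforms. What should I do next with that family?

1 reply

It depends on what that family could do for your test, so start with how the script would see it. Where the uORF is fused to the main ORF, the same genomic stretch is leader in one transcript and coding sequence in another. A 28-nucleotide footprint lying inside it usually carries no information about which transcript it came from. Your periodicity check would not help, because both kinds of translation use the same frame there, and replicates would simply reproduce the ambiguity.

Might the fusions be annotation noise? Some could be, but their occurrence across six orders makes real alternative isoforms plausible, and they include two of your three species. Also, 24% of annotated transcripts says little about the share of ribosomes on those isoforms in your tissues, so you can't treat it as a small, known error. The low Ka/Ks does not settle things either, since selection on an N-terminal extension of the main protein would give that signal too.

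That could make the family biologically interesting, and if you were cataloguing conserved uORFs it would deserve a look at splicing and transcription starts. But you have said function is irrelevant and any well-expressed family will serve. Even a complete explanation would give you, at best, a forty-first candidate for fifteen places.

The remaining question is whether leaving it out biases the set or casts doubt on the others. You are testing a positional counter on regions with unambiguous labels, so selecting for those is appropriate. The other forty have separate uORFs in every transcript retrieved, and although annotation is never complete, one exception gives you no particular reason to audit them.

Drop the family, with a one-line note that fused isoforms make its leader and coding assignments ambiguous. Then take the fifteen or so with the best coverage across Arabidopsis, rice and tomato from the remaining forty and test your script. I see very little chance that you will miss it.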